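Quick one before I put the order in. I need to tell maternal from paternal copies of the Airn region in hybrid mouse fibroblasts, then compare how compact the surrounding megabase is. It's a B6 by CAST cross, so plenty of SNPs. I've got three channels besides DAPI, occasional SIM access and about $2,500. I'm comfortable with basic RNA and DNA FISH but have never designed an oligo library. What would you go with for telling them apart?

I'd use RNA FISH for Airn itself and skip the SNPs. Airn is expressed from the paternal copy and stays near its locus, so in nuclei with two DNA signals and one Airn focus, the marked copy is paternal and the other is maternal.

I'd order the following:

- Get about 48 labelled 20-mers against repeat-masked Airn, ideally in far red. Vendors' free tools handle the design, and expect roughly $700 to $1,000. Single-stranded probes matter because Igf2r overlaps in antisense.
- Get two BACs near opposite ends of the megabase, nick translated in green and orange, for a few hundred dollars. Their 3D separation is your compaction measure.

Start with RNA FISH alone to check that a good fraction of your cells show one focus and very few show two, since imprinting can drift in culture. Sequencing an RT-PCR product across a SNP, outside the Igf2r overlap, will confirm it is paternal.

For the experiment, image the RNA first and save the stage positions. Then treat with RNase, denature at about 80°C in 50% formamide, hybridise the BACs with Cot-1 and reimage, matching nuclei by DAPI. This avoids losing your allele marker during denaturation. Use a gridded coverslip and correct chromatic shift with beads, as distances will be only a few hundred nanometres. Assign alleles only where the Airn focus lies within about 1 µm of one BAC pair, since a distant focus could have come from either copy.

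Compare alleles within each nucleus, aiming for 100 nuclei in each of three cultures and skipping replicated doublets and polyploid cells. Widefield or confocal is enough for distances.

There are two good alternatives:

- For volume and shape, paint the whole megabase with tiled BACs or ordinary Oligopaints from PaintSHOP, and use your SIM time there.
- SNP-specific Oligopaints are better if Airn-negative cells matter or you plan to silence Airn, but they would stretch your budget and make a difficult first library.

If you can, include the reciprocal cross to separate parental origin from strain effects.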